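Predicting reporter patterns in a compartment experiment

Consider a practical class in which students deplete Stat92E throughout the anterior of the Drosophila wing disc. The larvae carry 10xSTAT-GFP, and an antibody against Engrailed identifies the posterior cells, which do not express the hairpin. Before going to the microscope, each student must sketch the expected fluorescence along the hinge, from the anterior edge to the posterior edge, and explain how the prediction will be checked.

The sketch should run below normal anteriorly and above normal posteriorly. A normal posterior seems logical, but Stat92E restrains production of the secreted ligand Unpaired. Depleted cells therefore release a surplus that stimulates their neighbours, sometimes enough to convert notum to wing. The height of this rise is uncertain. Measure it by dividing each compartment's signal by that of the corresponding region in separate control discs, since a posterior baseline would erase it. To inhibit without stimulating neighbours, express truncated, dominant-negative Domeless, which captures the ligand.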